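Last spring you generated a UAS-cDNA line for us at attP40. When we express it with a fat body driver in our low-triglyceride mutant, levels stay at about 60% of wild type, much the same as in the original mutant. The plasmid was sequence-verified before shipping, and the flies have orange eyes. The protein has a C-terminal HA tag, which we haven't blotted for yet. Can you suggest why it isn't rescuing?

The first thing to establish is whether the protein is being made, since orange eyes and a verified plasmid don't show expression. Run an anti-HA blot on the rescue flies at the stage you assay, with UAS-only flies and an HA-positive control. Alongside it, cross the driver to UAS-GFP.

If there is no band, suspect weak driver activity at that stage or a component lost during stock building. Confirm the genotype, then try 27 to 29°C or another driver, such as Lpp-GAL4 or r4-GAL4. If RT-qPCR shows good transgene expression, the protein may be unstable or its tag cleaved.

If the band is the right size, my best bet is that the gene is needed elsewhere, such as the gut or oenocytes. Rescue with da-GAL4 would support that, so start this cross now. Next comes interference from the tag, especially if the C terminus carries a targeting or lipidation signal. The fix is an untagged cDNA at attP40, after checking that the isoform is appropriate.

Before ruling out the fat body, assay mutants carrying one copy of the driver without the cDNA, and judge rescue against them. A driver can itself worsen a phenotype, for example by disrupting the gene it sits in. If these flies fall clearly below 60%, you already have partial rescue.

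Finally, the low triglyceride could come from a second mutation. Test your allele over a deficiency, matching age, sex and diet, and keep attP40 heterozygous in rescues because homozygosity can have its own effects. If the phenotype holds and no driver rescues, a genomic construct is the best fallback.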